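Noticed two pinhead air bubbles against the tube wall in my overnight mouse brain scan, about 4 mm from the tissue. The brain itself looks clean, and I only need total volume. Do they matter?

No, they don't matter for total volume. Air bubbles distort the MRI field locally, but the effect falls off steeply with distance, so pinhead bubbles 4 mm away should have a negligible effect on the brain boundary. With the tissue looking clean, there's no reason to rescan.

Segment as usual, and just confirm during your normal look at the mask that it follows the brain surface on that side.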